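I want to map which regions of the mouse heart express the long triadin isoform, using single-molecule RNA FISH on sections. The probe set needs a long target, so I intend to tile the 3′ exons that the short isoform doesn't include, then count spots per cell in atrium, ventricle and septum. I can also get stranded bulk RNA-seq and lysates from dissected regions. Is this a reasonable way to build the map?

Those spots would not be specific to the long isoform. Mouse heart contains a noncoding sense RNA that starts beside the promoter of an antisense lncRNA inside the triadin gene and is spliced onto the exons you want to tile. Your probes will ignore the antisense transcript, but this RNA has the same strand and exon sequence as your target. You could get convincing spots in cells with no detectable long protein. Some might be full-length mRNA, but that probe set cannot say which.

Work through the following before buying probes.

1. Lay out the locus. Mark the terminal exon of the short isoform, and find the antisense promoter from chromatin accessibility, H3K4me3 and H3K27ac.
2. Examine the stranded reads from each region. Beside the promoter, look for an unannotated sense exon that donates splices to later triadin exons and accepts none from earlier ones. Wherever you see it, regard probes against the later exons as detecting both RNAs.
3. Run a western on the regional lysates to see whether any region makes the long protein. In normal heart the short form dominates and the long one is undetectable, so this matters before you invest in imaging.
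4. Try RT-qPCR across the promoter on RNA from the same regions. Place the forward primer in an exon before it, and the reverse in an exon after it that the short isoform lacks. A product requires both exons on one molecule, which rules out the internal RNA by design.
5. Validate that pair before relying on it. Compare a tissue that makes long triadin, such as skeletal muscle, with heart that has the internal RNA and no long protein.

Simply sliding the probes upstream is no guarantee. The early exons also belong to the short isoform, and polymerase pauses around exons 8–9, so probes confined there might detect RNAs that end early.

The blot and bridging assay will give only regional resolution, but start with them. If you also image the distal probes, label the result as a map of shared 3′ exons, and do not call it a map of the long isoform.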